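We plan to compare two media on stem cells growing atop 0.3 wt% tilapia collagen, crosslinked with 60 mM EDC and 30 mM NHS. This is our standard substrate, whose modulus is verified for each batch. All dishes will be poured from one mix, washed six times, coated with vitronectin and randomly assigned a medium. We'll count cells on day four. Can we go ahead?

Poor attachment would be most people's first question, and your vitronectin takes care of it.

I paused over the conventional reagent ratio, because a proportion that makes a good gel can still make a poor basis for adjusting one. At your NHS:EDC of 0.5, tilapia collagen doesn't stiffen linearly with dose. Someone building a 150–1,500 Pa series should therefore use 0.1, with 22–100 mM EDC and no neutralization.

That difficulty arises only when you move along the dose curve or infer stiffness from it. You have one dose, a measured modulus and the same mix under both media, so the curve's shape never enters your comparison. Keep your standard recipe and run the experiment as written.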